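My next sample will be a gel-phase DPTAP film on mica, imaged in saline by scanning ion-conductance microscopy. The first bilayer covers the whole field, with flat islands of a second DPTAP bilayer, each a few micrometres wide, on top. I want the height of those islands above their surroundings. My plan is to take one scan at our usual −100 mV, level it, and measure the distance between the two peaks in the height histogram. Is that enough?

Both peaks in my histogram will come from DPTAP. The mica is buried, so the pipette meets the same surface on the islands and around them.

Bias becomes a problem when a step joins surfaces of different charge, as it does where a bilayer ends on bare mica. The pipette then keeps a different gap on each side, and the difference enters the apparent height. Averaging +100 and −100 mV readings does not remove it. With that sort of edge, I would reverse and restore the bias, then look for a stacked step or turn to atomic force microscopy.

Here I am already measuring a stacked step. Whatever gap the pipette keeps at −100 mV, it keeps it over both levels, and it disappears on subtraction. For DPTAP, this step is known to be independent of bias and to match atomic force microscopy. The islands are also wide enough to give plenty of flat pixels away from their rims.

I will take the single scan at −100 mV and report the peak separation as the island height.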